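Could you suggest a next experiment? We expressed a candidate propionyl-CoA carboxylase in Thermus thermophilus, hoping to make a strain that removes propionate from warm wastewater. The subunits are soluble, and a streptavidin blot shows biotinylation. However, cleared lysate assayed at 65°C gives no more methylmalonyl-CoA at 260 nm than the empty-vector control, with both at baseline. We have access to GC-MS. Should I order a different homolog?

Keep this construct and test whether it makes [¹³C]methylmalonate from [¹³C]bicarbonate. Your lysate may be hydrolyzing the thioester too quickly for a peak to develop, in which case another homolog would look equally dead. A downstream readout could fail too, because the product can be lost before any other enzyme uses it.

Set up both lysates at 65°C in 100 mM Tris, pH 7.8, containing 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, and ATP, MgCl₂ and dithioerythritol at 5 mM each. Include reactions lacking ATP or propionyl-CoA. Quench at 0, 5 and 10 minutes without hot acid, blow dry with nitrogen, and silylate in MTBSTFA and dry acetonitrile (1:1, 70°C, 30 minutes).

Inject methylmalonate and succinate standards to tell the isomers apart, then integrate methylmalonate at m/z 289 and 290. Correct 290 using the unlabeled standard's isotope ratio. Label accumulating above all the controls, including empty vector, indicates a working construct.

The approach has little track record across hosts, so also confirm that added methylmalonyl-CoA turns into methylmalonate in your lysate. If it stays intact, return to troubleshooting the enzyme.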